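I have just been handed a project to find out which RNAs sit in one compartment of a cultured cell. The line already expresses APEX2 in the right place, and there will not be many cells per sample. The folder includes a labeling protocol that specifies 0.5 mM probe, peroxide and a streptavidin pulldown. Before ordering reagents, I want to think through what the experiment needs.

The amount of RNA captured depends on probe concentration, and 0.5 mM is a protein-labeling habit that leaves yield unclaimed. I want 5 mM, and it has to be biotin-aniline, because that much biotin-phenol also pulls down distant RNA. Biotin-aniline by itself should hardly trouble the cells, although the full reaction will.

I'll allow 30 minutes at 37°C for loading and 10 seconds in 1 mM peroxide. Then come three quenches with 10 mM ascorbate, 10 mM azide and 5 mM Trolox, immediate extraction, DNase and beads.

I only know this to hold in HEK293T cells, so I'll try both doses. A protein blot would mislead me. I need RT-qPCR recovery, relative to input, for one resident transcript and one distant one. If resident recovery goes up and the resident-to-distant ratio survives, I'll stay at 5 mM.

If my compartment is open to the cytosol, I also need a cytosolic enzyme control labeled the same way and an ROC cutoff from known positives and negatives. I'll believe new hits after single-molecule FISH.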